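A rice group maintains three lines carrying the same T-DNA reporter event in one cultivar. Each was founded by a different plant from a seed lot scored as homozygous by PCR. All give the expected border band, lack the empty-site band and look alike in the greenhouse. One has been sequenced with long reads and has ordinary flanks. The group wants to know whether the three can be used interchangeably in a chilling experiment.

Start with what produces the bands. A border product requires two primer sites close together. The empty-site product disappears when no intact allele remains. Neither observation depends on DNA tens of kilobases away, so chromosomes with and without a large adjacent duplication can give the same result.

A lot can therefore be homozygous for the insertion while mixed for its surroundings. Each founder draws two chromosomes from that mixture, and selfing tends to fix one version. Tight linkage merely preserves whichever was drawn. Sequencing one line reveals that line's draw, and greenhouse similarity adds little because extra gene copies may matter only under other conditions.

It follows that each line needs its own measurement.

1. Record its founder and obtain long reads from the generation to be chilled. Assemble the locus separately for each line.

2. Count coverage as well, because a duplication longer than the reads can leave the flanks looking normal. Reads accumulate in proportion to copy number, so in a diploid, window depth divided by the genome-wide median is about half the copy number. Two, three and four copies give 1, 1.5 and 2. Plot this over several hundred kilobases each way.

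3. Locate and orient any extra segment using split reads, then screen individuals from every line and the original lot by breakpoint PCR. One random plant misses a type of frequency p with probability 1 − p, so n plants detect it with probability 1 − (1 − p)^n.

4. Chill plants from the original lot and score them individually. Distinct classes suggest hidden variation, which can be tested for cosegregation with the variant.

5. Confirm key findings with an independent event.

Evidence for such differences comes from one Arabidopsis locus and gives no rate for rice. Until checked, the two unsequenced lines remain homozygous for the insertion with flanking structure undetermined.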